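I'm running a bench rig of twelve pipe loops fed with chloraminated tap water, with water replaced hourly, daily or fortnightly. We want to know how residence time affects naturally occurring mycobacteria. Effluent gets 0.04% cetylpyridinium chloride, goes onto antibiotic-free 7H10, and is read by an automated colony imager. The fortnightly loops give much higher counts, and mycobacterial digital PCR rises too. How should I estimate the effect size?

Each number from your imager is the sum of mycobacteria and any other organisms that survived pretreatment and grew. Long residence can swell that second group until mycobacteria form under a tenth of colonies, while frequently refreshed loops may stay above three quarters. Your experimental variable could thus be changing the assay's selectivity. Digital PCR cannot exclude this, as both populations may increase together.

Measure heterotrophic plate counts in every loop, and distrust plates especially when these reach thousands per mL. That guide is unvalidated, so test it in your rig.

Number the imaged colonies and randomly draw at least 10% per sample. Identify them by MALDI-TOF after bead beating, using a mycobacterial library and positive control, and sequence unresolved isolates. Draw more if positives are rare, since none among 30 still allows about 10%.

Fit your model to total CFU/L × (confirmed mycobacteria ÷ isolates analyzed), calculated separately for each loop and date. Show raw totals and isolate numbers alongside. Where PCR is high but little is confirmed, mark the culture as compromised, because overgrowth could hide a real increase.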